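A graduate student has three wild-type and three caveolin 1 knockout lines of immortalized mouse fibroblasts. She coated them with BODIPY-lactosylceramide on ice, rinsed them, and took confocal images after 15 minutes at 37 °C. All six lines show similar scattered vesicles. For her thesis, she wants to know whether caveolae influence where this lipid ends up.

Start from what builds the signal. Lipid in a compartment equals delivery minus removal, summed over time. Caveolae bud slowly, so other routes probably supply most of what she sees at 15 minutes, and the genotypes can match even if their sorting differs.

A small sorting imbalance needs time and a continuing supply to accumulate. A cold pulse fixes the supply at whatever bound on ice, and a longer chase adds nothing to it. This reasoning leads to sustained loading.

1. Keep cells in 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C, with the probe present throughout.
2. Wash and chase without probe for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red near the end, and image live.
3. For each cell, calculate F = BODIPY intensity inside the LysoTracker mask / whole-cell BODIPY intensity, correcting both for background. Recalculate with one channel shifted by more than a punctum's width to estimate chance overlap.
4. Because F is only a fraction, measure total retained probe by flow cytometry.
5. Run cold-binding and 15-minute samples alongside. A match argues against unequal labeling or early trafficking as explanations.

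Wild-type cells should show a perinuclear pool, which needs a marker before it is called Golgi. Knockouts should largely lose that pool, show bright LysoTracker-positive puncta, and retain more lipid.

Impaired breakdown could also cause accumulation, so confirm similar probe metabolism by thin-layer chromatography and similar lysosomal function with a cathepsin substrate. To exclude a dye artifact, load 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and look for inclusions with 0.5 µM Nile red.

The evidence is largely qualitative and other labs' results are mixed, so she should check every line and ideally restore caveolin 1. Load and time have not been separated, and relevance to normal lipid levels is unestablished.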